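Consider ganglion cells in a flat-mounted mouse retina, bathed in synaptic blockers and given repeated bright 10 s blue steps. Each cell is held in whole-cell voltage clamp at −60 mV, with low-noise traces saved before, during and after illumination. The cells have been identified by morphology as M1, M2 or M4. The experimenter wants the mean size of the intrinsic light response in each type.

Each trace sums holding current, synaptic current, melanopsin current and noise. Blockade removes the synaptic term, and averaging shrinks the noise, leaving:

melanopsin current ≈ mean light current − mean baseline current.

Spike recordings add a threshold, which can conceal weak currents. That motivates an additional drug-free, cone-matched spectral classifier, whose mixed record across labs calls for a knockout check. Voltage clamp imposes no spike threshold, so small currents register directly. Ordinary blockade is therefore appropriate here. Subtract each cell's baseline and average the amplitudes within each type.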